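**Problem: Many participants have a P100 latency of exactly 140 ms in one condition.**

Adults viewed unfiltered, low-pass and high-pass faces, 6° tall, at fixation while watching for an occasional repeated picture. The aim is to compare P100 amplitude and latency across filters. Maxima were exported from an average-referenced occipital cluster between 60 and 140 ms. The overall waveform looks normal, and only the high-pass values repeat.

**Likely causes:** The high-pass deflection may be negative at O1, O2 and Oz, or its positive peak may fall beyond your window. The overall average can disguise either.

**Remedy:** Remeasure every condition at PO7 and PO8. Reversal is not found in every lab, so plot conditions individually at all five electrodes and retain only sites that peak positively in each. Extend the shared window beyond 140 ms if any peak needs room. Do not enforce an expected ranking, since high-pass peaks can lead or lag, and be weaker or stronger.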